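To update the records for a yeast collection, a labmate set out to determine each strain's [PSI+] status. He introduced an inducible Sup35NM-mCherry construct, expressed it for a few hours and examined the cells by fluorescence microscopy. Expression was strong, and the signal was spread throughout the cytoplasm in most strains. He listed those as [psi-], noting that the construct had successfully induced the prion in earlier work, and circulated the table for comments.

Foci appear when intact tagged Sup35NM joins aggregates already in the cell. A microscope, however, records everything that fluoresces, including tag that has been cut loose and cannot join them. Such cleavage is the likely, though unproven, reason that known [PSI+] strains usually look diffuse with Sup35NM-mCherry. Whole strains in this table could be misclassified. Neither brightness nor the ability to induce the prion shows that a construct can display existing aggregates.

He should change the diffuse entries to undetermined and proceed as follows.

1. Replace the reporter with Sup35NM-GFP, or Sup35NM-TagRFP-T if red is required. This is the essential correction. Deleting PEP4 or PRB1, or adding MG132, does not rescue the mCherry version.

2. Put the new construct into known [PSI+] and [psi-][pin-] strains too. Induce everything alike, for example with 50 µM copper sulfate for a copper-responsive promoter, just long enough to see clear foci in the positive. Without those foci, no negative is interpretable.

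3. Compare the proportion of cells containing foci with both controls. Count rings and rods separately, as they suggest fresh aggregation in [psi-][PIN+] cells.

4. Verify status by semi-denaturing agarose electrophoresis for SDS-resistant Sup35. Given a suitable nonsense marker, he can instead test whether three passages on 4 mM guanidine hydrochloride abolish suppression.

To investigate the old reporter, he can lyse both controls with glass beads under non-denaturing conditions and add SDS buffer at room temperature, since boiling destroys fluorescence. After SDS-PAGE, he should scan the entire gel for fluorescence, including the wells, where aggregates remain. Fainter wells and stronger fragment bands in the positive control than with the GFP fusion would implicate cleavage. A Western blot cannot tell him whether fragments fluoresce.

This concern is established only for overexpressed, C-terminally tagged Sup35NM with two-residue linkers in yeast. Other mCherry fusions may work, but each needs its own positive control.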